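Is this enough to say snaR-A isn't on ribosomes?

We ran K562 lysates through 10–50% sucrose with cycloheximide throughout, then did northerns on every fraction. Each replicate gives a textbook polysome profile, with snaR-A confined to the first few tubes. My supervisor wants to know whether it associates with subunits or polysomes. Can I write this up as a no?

A quick no could mislabel RNA that let go during your prep as never bound. Even light fixation can miss it. Try 2% formaldehyde on the cells for 10 minutes at room temperature, add glycine, and sonicate on ice to lyse them. Cross-linked polysomes will hold up.

Evidence for that dose is slim, so bracket it with 0, 0.5, 1 and 3%. Plot snaR-A in the 40S-through-polysome region as a fraction of all snaR-A. Use the dose where the curve flattens, or the highest that still lyses well. Expect broader peaks, and don't cut the formaldehyde just to sharpen them.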